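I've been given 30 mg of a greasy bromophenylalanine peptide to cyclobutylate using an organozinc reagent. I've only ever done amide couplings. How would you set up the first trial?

I would use 3 mg of peptide with commercial cyclobutylzinc bromide, usually 0.5 M in THF, and a CPhos palladium precatalyst, which suits secondary alkylzincs. The main difference from amide coupling is that water destroys the reagent and air harms both reagent and catalyst, so have a colleague show you inert syringe transfers and rehearse on a protected bromophenylalanine.

1. Dry the peptide overnight under vacuum, and oven-dry a small septum vial and stir bar. Avoid TFA salts if possible, since acid consumes the reagent.
2. Check that the peptide dissolves in about 0.2 mL of anhydrous NMP or DMF. Greasy peptides often fail through aggregation, so warm it or add dry LiCl if it is cloudy, and change solvent if it stays that way.
3. Put the peptide in the vial and cycle between vacuum and argon three times. Add the degassed solvent, then 10 mol% CPhos Pd G3 from a fresh stock solution.
4. Add the organozinc dropwise, allowing five equivalents plus one per NH or OH. Ten equivalents is about 80 µL for 3 mg of a 750 Da peptide. Titrate an old bottle against iodine first.
5. Stir at room temperature and sample after one and three hours, quenching a few microlitres into acidified acetonitrile and filtering for LC-MS. Warm to 40–50 °C if it is slow.
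6. Quench with a little acetic acid, treat with thiol resin, filter and dilute with DMSO for preparative HPLC. Skip the aqueous extraction, where greasy peptides tend to get lost.

The product is 24 Da lighter than the lower bromine isotope peak and lacks the doublet. A loss of 78 Da means debromination, so revisit dryness and solubility. Unchanged bromide in a clear solution calls for fresh organozinc first, then fresh catalyst.

If the bottled reagent precipitates your peptide, try five equivalents of cyclobutyl iodide, ten of activated zinc dust and Pd(amphos)2Cl2 in DMF at 40 °C. If the peptide dissolves poorly in DMF, try this route in dry 3:2 DMF/DMSO, since DMSO helps dissolve it and this catalyst tolerates it. That mixture may not suit every substrate, so check it on a small portion. Once either method works, run the remainder in two batches.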